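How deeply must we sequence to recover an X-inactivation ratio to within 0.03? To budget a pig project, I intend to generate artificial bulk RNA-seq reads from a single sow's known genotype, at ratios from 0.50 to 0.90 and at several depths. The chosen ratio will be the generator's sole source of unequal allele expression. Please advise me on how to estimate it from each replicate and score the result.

Most people would fit the X-linked allele fractions and compare the estimate with the input, and here that is correct. Real public pig libraries need an accompanying fit on two autosomes, since some show imbalance beyond the X that prevents the usual interpretation. Your generator uses one genotype and skews alleles only through inactivation, so that condition cannot arise.

Count alleles at the known heterozygous X sites outside the pseudoautosomal region, using the same mapping correction you intend for the project. Keep sites with ten reads per allele, and take the best-covered one in each gene. Convert each reference fraction r to x = max(r, 1 − r). Provided ten or more sites remain, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), restricting μ to 0.5–1.

Tabulate the error in μ by depth and input ratio, counting replicates with too few sites as failures. Expect ratios below 0.60 to be hard to separate from balance. Treat μ directly as the estimated inactivation ratio, and choose the lowest depth that meets your tolerance over the range you care about.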